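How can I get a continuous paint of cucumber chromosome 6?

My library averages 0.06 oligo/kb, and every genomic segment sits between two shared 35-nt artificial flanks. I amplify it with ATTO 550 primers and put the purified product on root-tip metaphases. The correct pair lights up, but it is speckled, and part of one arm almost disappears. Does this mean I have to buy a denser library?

Writing off the library would mistake too few dyes for too few oligos. Each strand now carries one dye, and labelled secondary oligos bound to its flanks can add more.

The crucial choice is to use four secondaries. One PCR strand has flanks A and B, while the other has their reverse complements, and both strands bind the chromosome. Ordering just two leaves half the sites vacant. With dual-labelled secondaries, the ceiling is 1 + 2 × (flanks occupied) dyes per strand, so two secondaries allow three dyes and four allow five. Complementary secondaries can anneal in solution, but this does not cancel the gain.

1. Remove from each flank sequence the 2 nt adjoining the genomic segment to leave space for the dye.
2. Order both 33-mers and both reverse complements with ATTO 550 at each end. Premix them as a 10 µM working solution. Another colour would need different flanks and four more secondaries.
3. Amplify with labelled 20-nt flank primers and column-purify. Skip exonuclease treatment, since making the probe single-stranded is unlikely to add brightness.
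4. Add about 1 µL each of probe and premix to your standard formamide, SSC and dextran sulfate mix, for 18–20 µL in total.
5. Denature the whole mixture, apply it to the denatured slide, and hybridize overnight at 37°C. Wash normally. There is no second hybridization.
6. Image slides with zero, two and four secondaries at identical exposure. Brightness should climb in that order. Judge coverage on the sparsest arm, and titrate amounts against background.

Keep that last check, because the supporting evidence is narrow and dye counts are only upper limits. Also look at where your oligos map on the faint arm. Any repetitive stretch without oligos will stay dark.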